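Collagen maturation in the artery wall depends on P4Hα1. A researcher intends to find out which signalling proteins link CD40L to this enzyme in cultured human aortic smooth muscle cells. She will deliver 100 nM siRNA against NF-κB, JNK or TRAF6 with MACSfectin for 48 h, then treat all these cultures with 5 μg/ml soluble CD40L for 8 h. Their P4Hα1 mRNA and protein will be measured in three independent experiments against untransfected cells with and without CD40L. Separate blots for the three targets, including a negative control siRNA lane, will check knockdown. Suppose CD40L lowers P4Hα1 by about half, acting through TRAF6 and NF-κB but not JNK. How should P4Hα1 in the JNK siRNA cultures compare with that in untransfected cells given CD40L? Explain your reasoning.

If the signal runs through TRAF6 and NF-κB, removing JNK leaves the route to P4Hα1 intact, so I start by expecting CD40L to suppress the enzyme as usual.

Now I imagine that she reaches the wrong answer despite clean knockdown blots. Those blots show that each target fell, but they cannot show whether transfection itself moved P4Hα1, because the negative control siRNA appears only there and the P4Hα1 comparators are untransfected. Reagent stress, innate sensing of RNA or off-target silencing at 100 nM could shift the baseline, and an upward shift would look like rescue by JNK knockdown.

How large would that need to be? To bring a halved level back to normal, transfection would have to roughly double P4Hα1. I see no particular reason for that here. As a rough estimate, I would expect shifts of 10 to 20% in healthy cultures, leaving the JNK group at about 40 to 60% of untreated cells. Toxicity or inflammatory activation would, if anything, tend to lower P4Hα1, especially as NF-κB suppresses it in this scenario. All three siRNA groups also share the same transfection, so a general artefact would not explain recovery in two and continued suppression in the third. Measuring P4Hα1 with control siRNA, with and without CD40L, would help in interpreting a small partial rescue, but its absence doesn't change my prediction.

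I expect P4Hα1 mRNA and protein in the JNK siRNA cultures to be about the same as in untransfected cells given CD40L, at roughly half the untreated level, even with good JNK knockdown. The TRAF6 and NF-κB siRNA cultures should recover towards the untreated level, to an extent that depends on how complete their knockdown is.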